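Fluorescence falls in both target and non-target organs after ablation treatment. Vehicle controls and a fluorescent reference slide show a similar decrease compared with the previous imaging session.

The decrease most likely comes from the microscope or acquisition settings, because treatment cannot dim a reference slide. These images therefore aren't evidence of off-target ablation.

Use the slide to check the following, in order:

- Compare the metadata from both sessions for laser power, exposure, gain, pinhole, binning, objective and bit depth. Reload the original settings and compare raw pixel values, since display scaling can mislead.
- Inspect the light path. Clean the objective, confirm the immersion medium, and look for a neutral density filter or beam splitter left in place.
- Let the source warm up, then measure power at the objective. Low output suggests an aging lamp, laser or light guide, or poor alignment. Normal output points to the detection side. Either may need facility staff.

You can probably rescue the data if the signal is unsaturated and well above background. Subtract background, then express each organ's intensity relative to the same organ in vehicle controls from that session. Successful, specific ablation should leave an extra loss in the target, with other organs near control levels. Confirm this with cell counts or TUNEL, since dimming alone doesn't establish cell death.

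If the target signal is now too weak to measure, reimage treated and control animals together once the fault is fixed, starting with the slide.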